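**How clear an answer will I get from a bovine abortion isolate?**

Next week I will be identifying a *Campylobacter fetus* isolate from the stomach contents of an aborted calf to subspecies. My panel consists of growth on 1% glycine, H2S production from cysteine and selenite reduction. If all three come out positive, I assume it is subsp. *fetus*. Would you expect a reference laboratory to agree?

It might, but it could also return subsp. *venerealis* biovar intermedius, which can give exactly that profile. Intermedius and *fetus* are both nearly always positive for H2S and selenite, so your identification rests on glycine alone, and *venerealis* can grow at 1%. The evidence is too limited to say how often.

Since a notifiable infection is at stake, get a genetic answer. ISCfe1 points to *venerealis*, and finding *tcyB* alongside it points to intermedius. There are occasional exceptions to both, and genome phylogeny resolves disagreements.

Should you need a biochemical answer while waiting, compare several genotyped strains of each subspecies, intermedius especially, on your own plates at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Keep the inoculum constant and score duplicates blind. Start by requiring growth beyond 1.1% for *fetus*, a rule whose advantage remains unproven, and move the line to wherever your controls separate. If they don't separate consistently, leave the subspecies undetermined.

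With three positives, report "*C. fetus*, subspecies awaiting confirmation" and ship the isolate for genotyping.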